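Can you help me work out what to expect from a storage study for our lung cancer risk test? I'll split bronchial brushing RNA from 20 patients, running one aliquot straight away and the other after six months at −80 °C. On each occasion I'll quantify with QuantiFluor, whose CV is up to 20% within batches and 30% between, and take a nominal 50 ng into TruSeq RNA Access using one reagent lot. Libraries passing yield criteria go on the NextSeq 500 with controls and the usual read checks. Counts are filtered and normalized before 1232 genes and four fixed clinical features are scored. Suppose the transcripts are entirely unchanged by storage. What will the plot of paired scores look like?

With the transcripts unchanged, any difference has to come from measurement, and the most visible source is quantification. A 30% CV means your nominal 50 ng will usually be roughly 35–65 ng, occasionally nearer 20 or 80 ng. That changes library yield, but normalization removes overall scale. To shift scores appreciably, input would have to fall far enough to lose library complexity and make informative genes drop out.

RNA Access was designed for scarce or degraded human RNA, including FFPE material. It relies on enough fragments long enough to copy and capture, without needing intact poly(A) tails. Brushing RNA normally meets those requirements, and the kit works from roughly 10–20 ng of reasonable material, so you have margin. Your yield criteria should catch the rare serious shortfall.

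Running six months apart could also add a common offset. With one reagent lot and normalized counts, I would expect that to be small, and your controls should show any sizeable drift.

Expect the 20 points to lie close to the identity line, with a slope near one, a mean difference near zero and scatter like that of ordinary between-run replicates. The quantification CV will not become 20–30% score variation, and the fixed clinical features contribute no noise. Only patients already near a cutoff are likely to change category.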